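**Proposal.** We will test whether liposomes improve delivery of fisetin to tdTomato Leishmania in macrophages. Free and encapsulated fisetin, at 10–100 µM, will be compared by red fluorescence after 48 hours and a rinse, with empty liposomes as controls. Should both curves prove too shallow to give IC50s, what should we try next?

**Review.** Your treatment is itself fluorescent, and a detector pools all light within its band. Tumour imagers meet this when supposedly dark probe, left on tissue, registers as enzyme activity.

Here fisetin supplies the false signal, probably from compound associated with cells. Expect red background from about 30 µM, masking parasite loss. Better delivery might even look like worse treatment, and higher doses would add more background.

Flavonol aglycones can obscure tdTomato despite rinsing and blank subtraction, so budget for microscopy now. Treat chamber slides with both formulations, stain with Diff-Quik, and derive IC50s from amastigote counts in 200–500 macrophages per culture. Keep fluorescence only where the same formulation and dose leave washed, uninfected cells within vehicle variation.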